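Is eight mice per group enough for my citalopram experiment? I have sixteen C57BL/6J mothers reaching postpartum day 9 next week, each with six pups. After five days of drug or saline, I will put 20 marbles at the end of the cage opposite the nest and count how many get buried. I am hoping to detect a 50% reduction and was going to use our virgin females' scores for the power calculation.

Mothers of this strain bury only about one marble when pups are present, in their own cage or a new one, so you would have almost nothing to halve. Test each dam alone after 30 minutes of acclimation, keeping her litter warm and out of earshot.

Skip the virgin scores. Repeated low-dose citalopram can nearly eliminate burying in separated dams without changing it in virgins. The evidence is thin, so pilot untreated dams with and without pups, pick a decrease within that gap, and use 16 × (SD / decrease)² per group.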